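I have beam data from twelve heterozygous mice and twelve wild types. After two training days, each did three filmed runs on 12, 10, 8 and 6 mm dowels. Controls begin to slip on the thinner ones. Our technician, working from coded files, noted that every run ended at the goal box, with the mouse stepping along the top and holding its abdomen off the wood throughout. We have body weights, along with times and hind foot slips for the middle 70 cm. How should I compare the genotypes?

You can compare times and slips in the ordinary way. Those measures become doubtful when some animals crawl, dragging the belly or clasping the dowel, because crawling can be about as quick as walking. That is why trials are sorted into walks, crawls and failures first. Your technician's notes have already settled it: every run was a walk, so walking success is complete in both groups and further style scoring would add little.

1. Keep the files coded while you check for entry errors, and confirm that one definition of a slip was used throughout.

2. Average the three times for each mouse on each dowel, and total its slips over the same runs. Your sample size is twelve per genotype.

3. Plot both measures against diameter, showing individual animals. Retain all four dowels. Findings vary between labs as to which sizes reveal a deficit, so check whether your groups separate in the middle of the range or only at 6 mm.

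4. Analyse time with a mixed model containing genotype, diameter and their interaction, with mouse as a random effect. Take logarithms if the residuals are strongly skewed.

5. Analyse slips with a count model, such as a negative binomial model, using the same terms.

6. If you test genotypes separately on each dowel, use 0.05/4 = 0.0125 as the threshold for each outcome. Give effect sizes with confidence intervals, and check whether body weight could account for a difference.

7. State in the paper that all trials were walked and none failed.

Slower crossings or extra slips would support a motor deficit, worth confirming in an independent gait task. If both are similar, report that no impairment was detected. The slips among your controls indicate that the thinner dowels posed a real challenge.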